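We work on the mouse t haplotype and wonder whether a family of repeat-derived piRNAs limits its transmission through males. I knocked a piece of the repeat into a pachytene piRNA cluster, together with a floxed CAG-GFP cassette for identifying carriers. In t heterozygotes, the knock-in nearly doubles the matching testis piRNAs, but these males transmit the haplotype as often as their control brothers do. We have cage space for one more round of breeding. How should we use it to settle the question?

Most people would first breed more litters and sequence more deeply. Neither addresses the biggest uncertainty, which is the CAG promoter inside your cluster. A strong promoter may change how cluster transcripts are made or routed, producing RNAs that appear in libraries but do no work. The evidence is limited to one fly construct and the mechanism is untested, so you will need to check whether it applies in mice.

1. Spend your first cages on removing the cassette. Cross to a germline Cre deleter, recover GFP-negative carriers, and breed Cre away. Use PCR to establish that the cassette is gone and the repeat remains.

2. Compare unmodified, cassette-bearing, and excised alleles on one strain background, basing your verdict on the excised allele. Sequence testis small RNAs from each tested genotype, including reads from the rest of the host cluster. An empty, cassette-free insertion controls for disturbing that cluster.

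3. Score at least ten sires per genotype. To allow for unequal survival, obtain w, the ratio of t to non-t pups from heterozygous mothers. A sire with D t-bearing pups and N others has corrected transmission D/(D + wN).

4. Seek a separate way to raise the piRNAs from their native locus. Fly workers try Kipferl knockout, but you will need a manipulation suited to mice. Either counts only once replicated sequencing shows increased small RNAs in testes of the tested genotype, and anything affecting other repeats cannot stand alone.

5. Try several t haplotypes if available, asking whether each depletes these piRNAs against a non-driving control with equal repeat copy number. One that does not may ignore a supplement.

If transmission falls only after excision and the native manipulation agrees, the cassette probably hid the effect. If the excised allele raises the piRNAs without changing transmission, report a negative for that dose and haplotype.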